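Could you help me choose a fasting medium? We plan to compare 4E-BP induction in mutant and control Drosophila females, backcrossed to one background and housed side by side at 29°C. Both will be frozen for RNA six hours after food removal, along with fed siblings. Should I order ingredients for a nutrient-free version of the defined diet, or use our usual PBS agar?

Genetic background would be most people's concern, but your backcrossing addresses it.

I did pause over the fact that your treatment changes more than the thing you mean to withdraw. When that happens, effects of the other changes can be blamed on the withdrawal. PBS agar, for instance, is salty and lacks trace metals, and for reasons still unresolved, flies on it can die before their reserves require it.

To mislead you in that way, however, the fast would have to run until flies die, with the time read as the life of their stores. Yours ends at six hours and compares an acute response between matched groups, a job for which conventional media remain suitable. Use your PBS agar, start both genotypes together, and freeze them as planned.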